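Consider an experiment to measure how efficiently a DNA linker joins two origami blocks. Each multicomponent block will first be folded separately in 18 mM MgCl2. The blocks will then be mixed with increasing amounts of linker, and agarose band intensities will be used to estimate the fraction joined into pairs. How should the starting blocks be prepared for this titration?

Most people would first try a leisurely 2.5-day anneal. In some designs this adds many multimers but scarcely any monomer, and those multimers could be mistaken for linked pairs. Instead, find each block's folding range by watching for sharp increases in 350 nm scattering while cooling from 67 °C, 30 minutes per degree. Denature fresh material, anneal across only that range at the same rate, and cool rapidly to 4 °C. Better joining is not an established benefit, so retain a linker-free control. Begin titrating once gels and electron micrographs confirm well-formed single blocks.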